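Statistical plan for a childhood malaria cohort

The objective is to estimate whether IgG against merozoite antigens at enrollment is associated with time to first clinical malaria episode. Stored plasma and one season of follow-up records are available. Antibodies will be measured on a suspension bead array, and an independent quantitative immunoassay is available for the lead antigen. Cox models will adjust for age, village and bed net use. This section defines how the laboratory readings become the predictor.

Before any summary is chosen, unnormalized titration curves will be superimposed for each antigen to see whether children reach different plateaus. Where they differ substantially, the predictor must preserve signal height. Such differences can cover several powers of ten, and individually fitted EC50s ignore them. Children with little antibody could then be classed as high responders, distorting the hazard ratios.

The curves will come from a development subset spanning low to high reactivity, tested at eight fourfold dilutions beginning at 1/25. All wells will contain antigen-free control beads. A positive pool will be titrated on every plate throughout the project, for drift monitoring and calibration against reference material.

Two predictors that retain height will be derived. With y as antigen signal minus control signal and x as log reciprocal dilution, the first is AUC = Σ (x[i+1] − x[i]) × (y[i] + y[i+1]) / 2, with identical limits for all children. The second is log(antigen signal / control signal) at a working dilution selected for near-maximal response and good repeatability. The default is 1/100, as less dilute plasma is more exposed to noise and prozone effects.

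Readings will not be excluded merely for lying on a child's own plateau, and fits will not be constrained to one upper asymptote. Specimens that converge on a common bead or detector maximum will be retested at greater dilution. EC50 will remain an option for antigens whose curves have the same height and differ chiefly by lateral displacement.

With clinical outcomes masked, all candidates for the lead antigen will be compared with the independent immunoassay using Spearman coefficients, and scatterplots will be examined for loss of resolution at high levels. If the single dilution performs comparably to AUC, it will be used for the rest of the cohort. Otherwise, full titration will continue.

This local check is required because unequal plateaus are unexplained and their generality is uncertain. Rank agreement does not establish proportionality, so hazard ratios will be reported by predictor quantile, with no claim about doubling antibody concentration.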